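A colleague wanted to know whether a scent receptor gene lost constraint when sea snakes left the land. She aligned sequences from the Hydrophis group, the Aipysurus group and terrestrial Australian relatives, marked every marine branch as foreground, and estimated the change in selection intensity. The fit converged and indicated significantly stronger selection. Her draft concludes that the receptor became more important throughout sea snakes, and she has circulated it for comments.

The conclusion needs another analysis before it can stand. The model allowed just one intensity parameter, K, for all marine branches. A strong signal in Hydrophis could therefore conceal significant relaxation in Aipysurus, or the reverse. Convergence and a small p-value offer no protection against this.

The essential revision is to run RELAX once for each group, with its tips and internal branches as the test set. Name the same land snakes as reference in both runs, keep the other marine group out of both sets, and correct for the extra tests.

Should both estimates exceed 1, the combined result is a reasonable description. Should they straddle 1, replace the general claim with findings for each group. Lack of significance in the smaller group would be inconclusive, since dividing the data reduces power.

Please also look for verified inactivating mutations. Pseudogenes within a supposedly intensified group suggest mixed regimes or faulty alignment, although intact sequences would not excuse skipping the separate runs. How often pooling reverses the sign is unknown, but these runs check it directly.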